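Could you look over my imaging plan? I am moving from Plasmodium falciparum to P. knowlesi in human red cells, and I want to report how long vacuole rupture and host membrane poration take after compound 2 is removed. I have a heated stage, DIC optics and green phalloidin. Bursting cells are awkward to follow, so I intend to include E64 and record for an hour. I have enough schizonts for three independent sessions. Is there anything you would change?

The usual approach is to trap cells with E64 and time dye entry, and its flaw is the assumption that everything before the block runs on schedule. In P. falciparum, E64 can roughly double the time from washout to vacuole rupture and poration. You could end up reporting a drug effect as a species difference. Take your timings without it, as follows.

1. Arrest mature schizonts for the same duration in every session. The falciparum recipe is 1 µM compound 2 for 4–6 hours, so confirm that your parasites arrest and recover, and shorten the hold if necessary.
2. Wash into 37°C medium containing phalloidin but no E64, and start the clock at washout.
3. Begin imaging at a fixed time within about 4.5 minutes. Run a pilot to about 30 minutes, extending it if cells are still bursting, and choose your final window from that distribution.
4. Call vacuole rupture at the sudden loss of DIC contrast, when merozoites become sharper and more mobile. Call poration at phalloidin entry. It may lead host rupture by only seconds, so image quickly, and give host rupture as an upper bound whenever you cannot resolve it.
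5. Enter cells that burst before imaging as rupturing at or before the first frame. Leaving them out would make the species look slower. State the fraction that never ruptures.
6. Put E64 in a separate dish, and use that dish to establish whether poration happens at all.
7. Verify any unusual egress morphology in schizonts that have never met a PKG inhibitor.

The evidence for the delay is narrow, and findings differ among laboratories, so it may not carry over to P. knowlesi. Check by comparing vacuole rupture times between your two dishes in each session. Do not convert one into the other with a fixed factor.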